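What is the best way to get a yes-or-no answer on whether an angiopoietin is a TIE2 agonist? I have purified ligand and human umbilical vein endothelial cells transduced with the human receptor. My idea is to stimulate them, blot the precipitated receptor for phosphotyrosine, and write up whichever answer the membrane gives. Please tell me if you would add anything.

Trust a clear yes from the membrane, but examine cell junctions before accepting a no. Incubate confluent cells with 500 ng/ml ligand for one hour, with ANGPT1 and no-ligand controls. Co-stain for total TIE2 and phospho-Tyr992 TIE2. Using confocal images of randomly chosen cells from repeated experiments, compare the phosphorylated-to-total ratio in a few hundred junctions per condition. Probe a parallel blot with the same phospho-antibody. Mouse Angpt4 raises this junctional ratio even though its conventional blot is weak, although the pattern has yet to be established for other ligands.

Why would the two assays disagree? The cause is unsettled. Mouse Angpt4 is less oligomerized than human ANGPT4 and might activate just a small junctional pool, which a lysate dilutes. Its sequence or preparation could instead explain its weakness, and different antibodies could explain the gap.

You can decide without knowing which. Keep blotting if both assays respond, and use imaging if only junctions do. If neither responds while ANGPT1 does, test lumen enlargement in HUVEC spheroids before writing "inactive."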